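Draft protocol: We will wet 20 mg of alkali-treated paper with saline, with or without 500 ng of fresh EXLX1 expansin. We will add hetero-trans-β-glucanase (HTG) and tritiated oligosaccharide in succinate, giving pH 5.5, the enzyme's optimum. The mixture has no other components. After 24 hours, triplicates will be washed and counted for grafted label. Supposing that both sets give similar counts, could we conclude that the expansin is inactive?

Comments: The draft tunes the reaction for one protein and uses it to judge a second. A negative result then has two possible meanings, because the second protein may be inactive, or its contribution may not show under the first one's favourite conditions.

You could not tell these apart. Even good expansin gives no significant stimulation of HTG at pH 5.5, although it stimulates moderately at 6–6.8 and most at 4.5. The dip is unexplained. A rise would be ambiguous too, because without carrier protein, any addition might help, apparently by keeping HTG from becoming immobilised on cellulose. Please revise as follows.

1. Include bovine serum albumin at 0.33 mg/ml throughout. Expansin's effect persists even with a large excess.
2. Compare expansin with saline at pH 4.5, 5.5, 6 and 6.8, checking each pH in a scaled-up mock mixture.
3. Subtract inactive-HTG blanks, and divide counts with expansin by counts without.
4. Judge the preparation at the pH with the greatest reproducible ratio and counts well above background, probably 4.5.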